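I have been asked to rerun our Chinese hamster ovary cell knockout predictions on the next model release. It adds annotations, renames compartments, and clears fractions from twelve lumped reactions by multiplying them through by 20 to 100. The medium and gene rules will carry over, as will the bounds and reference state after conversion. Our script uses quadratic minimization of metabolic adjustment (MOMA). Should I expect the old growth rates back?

With a new release I would normally suspect altered gene assignments, but these are staying the same.

What does change is the yardstick for a few entries in a pooled score. An optimizer sees only numbers, so shrinking some entries tells it that they matter less, whether or not anyone meant that.

A reaction multiplied by 20 carries a twentieth of the flux, and its squared penalty falls 400-fold. Those twelve reactions become cheap places to absorb a knockout. So I can't count on recovering the old rates. I can't tell the direction or size of any shift without running it, but I could end up reporting a newly essential gene when only the notation is new.

The fault lies in summing over fluxes, so linear MOMA won't rescue me. I'll minimize changes in metabolite turnover, where the larger coefficient exactly offsets the smaller flux. After splitting reversible reactions in model and reference, I'll total the production of every intracellular metabolite, cofactors included, and find the feasible mutant steady state with the smallest summed absolute change. Then I'll run both releases that way, expecting identical optimal distances and identical minimum and maximum growth at that optimum.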